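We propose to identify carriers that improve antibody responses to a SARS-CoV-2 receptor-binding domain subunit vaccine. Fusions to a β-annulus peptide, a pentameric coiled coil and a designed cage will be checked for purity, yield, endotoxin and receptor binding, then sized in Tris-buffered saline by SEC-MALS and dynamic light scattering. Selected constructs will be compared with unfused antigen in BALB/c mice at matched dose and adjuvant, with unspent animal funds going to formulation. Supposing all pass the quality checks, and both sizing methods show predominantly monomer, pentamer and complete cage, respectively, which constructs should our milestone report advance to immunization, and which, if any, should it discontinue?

The pentamer and cage assemble as designed, so both have an easy case. Is the monomeric β-annulus fusion a failed carrier? It is tempting to say so, because the peptide is meant to build particles. But the goal is better antibody responses, and sizing measures only its state in one buffer.

Could the material simply be bad? Purity and receptor binding argue against degradation or a misfolded antigen. The endotoxin check makes contamination an unlikely confounder. Could the sizing be wrong? SEC dilutes samples and can pull weak assemblies apart. However, light scattering is very sensitive to large particles, and it agrees. I accept that the protein is mostly monomeric under those conditions.

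Must it stay monomeric after injection? I see no reason to assume so. β-annulus assembly rests on weak interactions that depend on concentration and surroundings. An adjuvant can concentrate protein on a surface or in a depot, and tissue is far more crowded than Tris-buffered saline. Small oligomers formed there could improve B cell activation without making complete shells. The peptide might also change uptake or retention. I cannot tell whether these effects will occur, but neither sizing method excludes them.

Is the possible gain worth a group of mice? I think so. A short peptide offers much less foreign surface than a cage, so it should draw fewer antibodies against the carrier. Dropping it would free some formulation money, but could discard a useful candidate without testing the outcome that matters.

My recommendation is to advance all three fusions alongside unfused antigen, at matched antigen dose and adjuvant, and discontinue none. Describe the β-annulus construct as predominantly monomeric in buffer, with immunogenicity still open. It has a real chance of beating unfused antigen. I am unsure of the final ranking, but fairly sure these sizing results should not decide it.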